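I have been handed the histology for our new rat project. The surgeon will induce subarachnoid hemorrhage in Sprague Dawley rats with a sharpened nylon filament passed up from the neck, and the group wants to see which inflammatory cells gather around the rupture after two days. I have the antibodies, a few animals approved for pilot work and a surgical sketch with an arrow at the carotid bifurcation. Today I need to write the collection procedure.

The arrow tells me where the surgeon is aiming, but I need to know where the filament comes out. In C57Bl/6 mice, it usually appears to exit the proximal intracranial internal carotid. The artery turns sharply just after entering the skull, and the filament probably keeps going straight. A bifurcation block can then miss most tears. That evidence is slim, the site varies, and strain and filament size may both contribute. I cannot assume either location for rats, so I will map it.

First, I will use freshly euthanized rats of our strain and the surgeon's own filament. The mouse procedure advances about 2 mm past resistance, and I will check whether that is enough here. Resistance could come from a bend or be absent altogether, so I will not use it to infer position. The filament stays in, because I would struggle to find the empty hole.

Next, I will open the skull laterally from the foramen magnum, take off the calvarium and press gently on the cerebellum to ease the brain from the base. I will follow the filament from the carotid canal, record its exit and snip it before removing the brain.

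For the study rats, the cut that matters most is the proximal one. I will make it under direct vision, flush with the canal's inner opening. Distally, I will cut beyond the bifurcation, retaining a middle cerebral stump and the first part of the anterior cerebral artery.

Finally, I will section from the proximal end and require a wall breach with intact vessel on both sides before counting cells. These landmarks lack histological validation, so I will save every skull base. If the breach is absent or meets the cut edge, I will examine the stump. If that happens repeatedly, I will try decalcifying the bone with the artery attached, after checking that our antibodies tolerate it.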